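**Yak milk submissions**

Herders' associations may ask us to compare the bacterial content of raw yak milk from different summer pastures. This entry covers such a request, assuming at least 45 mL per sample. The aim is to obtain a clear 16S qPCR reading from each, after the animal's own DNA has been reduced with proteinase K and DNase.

In raw cow's milk undergoing host depletion, a large EDTA dose before centrifugation gives a Ct almost two cycles lower than the customary brief, small dose on the pellet. The gain is unconfirmed for yak milk, so we borrow the recipe as our starting point.

1. **Add 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE to 45 mL unspun milk, and mix.** EDTA binds calcium, breaking up casein micelles before they can sediment.
2. **Centrifuge at 4 °C and 13,000 × g for 20 minutes, then remove the fat.** This gathers the cells.
3. **Digest with proteinase K, spin, discard the liquid and treat the pellet with DNase.** These steps remove released host DNA.
4. **Heat to 85 °C for 10 minutes.** The DNase must be inactive before bacteria are opened.
5. **Extract with lysozyme, mutanolysin and proteinase K ahead of bead-beating.** The enzymes help open tough cells.
6. **Keep preparation uniform**, because effects on community profiles are untested. Give samples from every pasture the same EDTA dose before their first spin.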